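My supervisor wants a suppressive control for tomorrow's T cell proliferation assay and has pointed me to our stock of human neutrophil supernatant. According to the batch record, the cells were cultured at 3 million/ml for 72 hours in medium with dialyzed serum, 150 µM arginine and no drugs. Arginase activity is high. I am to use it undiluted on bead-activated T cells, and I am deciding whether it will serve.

High arginase would mislead me if this stock had been collected within the first day, when a rapidly released stimulant outweighs the slow loss of arginine. But it was conditioned for 72 hours at an ample density, so the enzyme has had the time it needs. The ordinary expectation of suppression holds, and I will use the stock as requested. I will run it beside the same donor's activated cells in fresh medium and in arginine-free medium, expecting it to resemble the latter, with little or no division.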